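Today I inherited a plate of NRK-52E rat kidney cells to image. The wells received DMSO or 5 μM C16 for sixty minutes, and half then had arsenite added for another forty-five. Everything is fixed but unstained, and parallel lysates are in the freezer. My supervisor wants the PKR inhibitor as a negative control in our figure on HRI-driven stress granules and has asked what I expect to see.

My first instinct is to say that nothing will change, since HRI remains available. But that only predicts the eIF2α signal. This much C16 for this long can leave phosphorylation untouched and still wipe out most granules, so I expect a poor negative control.

What I most need to see is where the nuclear RNA-binding proteins went. C16 resembles actinomycin D in bringing HuR and TIA-1 into the cytoplasm. Wouldn't extra TIA-1 encourage aggregation? Perhaps not, if the arriving proteins bind the surplus mRNA that seeds granules.

I'll costain every well for HuR and endogenous YB-1. For each cell, I'll divide average HuR brightness in the nucleus by that in the cytoplasm. A decrease from DMSO in the unstressed wells would show that C16 alone moves it. For YB-1, I'll multiply total granule area by the granules' mean intensity above nearby cytoplasm. The lysates will tell me whether phospho-eIF2α held.

Even matching changes would only show association, and I can't extrapolate to lower doses. I'll suggest PKR knockdown for the figure.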